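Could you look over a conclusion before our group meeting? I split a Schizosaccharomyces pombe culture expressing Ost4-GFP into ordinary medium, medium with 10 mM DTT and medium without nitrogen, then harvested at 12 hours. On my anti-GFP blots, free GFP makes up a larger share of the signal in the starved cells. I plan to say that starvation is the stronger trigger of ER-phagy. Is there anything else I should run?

Hold off on that ranking. Free GFP appears only if the reporter both reaches the vacuole and is digested there. DTT can inhibit that digestion, so your blot may undercount its effect enough to reverse the order.

The key experiment needs no proteolysis. Repeat your three conditions in *fsc1Δ* cells, where autophagosomes accumulate because fusion with the vacuole is defective. Fix with 1% glutaraldehyde and 4% potassium permanganate for thin-section electron microscopy. In more than 50 consistently selected cells per condition, count double rings per cell. These are autophagosomes enclosing a membrane ring, presumed to be ER. Include *fsc1Δ yep1Δ*, where losing double rings supports specificity only if ordinary autophagosomes persist.

Also image your original strain with Cpy1-mCherry marking vacuoles. Divide background-corrected vacuolar GFP by whole-cell GFP and subtract the untreated value. This estimate is unvalidated and pH-sensitive.

Rank by capture and delivery, and report cleavage separately. If DTT leads on those but trails on the blot, suspect impaired degradation.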